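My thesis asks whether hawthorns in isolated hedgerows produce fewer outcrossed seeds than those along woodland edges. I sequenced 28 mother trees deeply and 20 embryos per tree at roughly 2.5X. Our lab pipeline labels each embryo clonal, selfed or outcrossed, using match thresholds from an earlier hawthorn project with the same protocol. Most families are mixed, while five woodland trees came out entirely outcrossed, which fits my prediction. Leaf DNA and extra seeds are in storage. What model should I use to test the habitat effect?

A binomial mixed model will do, but first verify those five families, because they could create the whole effect. Certain genotypes match their own DNA so poorly at low coverage that their clonal and selfed seeds are labelled outcrossed. Sharing a protocol and ploidy with other trees does not rule this out, and a random effect for tree will not correct wrong labels.

1. Mark the five families as unclassified for now.

2. Sequence one to three fresh libraries from each of the 28 mothers at 2.5X with the embryo protocol. Include some repeated embryos, known clones and sexual controls. Thinning the deep reads cannot reproduce differences between libraries.

3. Use confident biallelic SNPs with at least 10–12 reads, one per kilobase. Score agreement with the deep genotype separately at homozygous and heterozygous maternal sites, requiring 50 of each.

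4. Plot each tree's replicates beside her embryos. This is the deciding comparison. If both are equally low, the embryos give no evidence of foreign alleles. If her replicates score normally and her embryos fall well below them at homozygous sites, outcrossing is supported.

5. Derive cutoffs from the controls by fifth-percentile quantile regression, testing coverage and control type and fitting low-scoring trees separately. Where a group has no known clones, reduce its heterozygous cutoff by the gap between the fifth percentiles of ordinary replicates and known clones.

6. Relabel the embryos. Two passes suggest a clone or possibly a selfed unreduced egg, and two failures suggest outcrossing. A heterozygous failure alone suggests selfing. A homozygous failure alone suggests an outcrossed unreduced egg or a similar mate.

7. Compare unusual and borderline families with embryo-to-endosperm ratios from flow cytometry of stored seeds, since recalibration may still miss clones.

Then fit `cbind(outcrossed, other) ~ habitat + (1 | tree)`, adding site if trees are clustered. Repeat it without unresolved families and with borderline calls reassigned, since about 5% of clones fail each cutoff by design.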